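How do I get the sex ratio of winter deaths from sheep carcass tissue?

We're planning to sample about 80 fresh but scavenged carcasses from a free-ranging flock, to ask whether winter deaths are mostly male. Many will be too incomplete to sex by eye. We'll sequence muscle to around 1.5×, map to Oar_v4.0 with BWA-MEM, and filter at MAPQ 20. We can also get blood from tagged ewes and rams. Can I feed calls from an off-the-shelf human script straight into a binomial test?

Sequence a few of those tagged ewes and rams first, process them exactly like the carcasses, and see where they land. With your setup, relative X coverage (Rx) comes out around 0.75 in females and a touch over 0.4 in males, where theory says 1.0 and 0.5. Human scripts conventionally want over 0.80 for XX and under 0.60 for XY. Your rams would pass while typical ewes went uncalled, and dropping the uncalled carcasses could manufacture the very male excess you're testing for.

For each animal, take the deduplicated, filtered reads and work out reads divided by length for every chromosome. Rx is the X result over the average of the 26 autosomal results. Next, form the 26 individual X-to-autosome ratios and divide their standard deviation by √26. That's your SE.

Put carcasses and tagged animals on one plot. You want two distinct clumps, one at roughly double the other, with the tagged ewes in the top one and the tagged rams in the bottom one. K-means with k = 2 is handy for finding the centres, but look before you run it. If your dead animals are all one sex, it will cheerfully cut them into two groups anyway.

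Assuming the clumps are near 0.75 and 0.4, my first bet would be:

- Call XX if Rx − 1.96 × SE > 0.65.
- Call XY if Rx + 1.96 × SE < 0.50.
- Leave anything else undetermined.

If some poor tissue yields less than about 0.4×, plot those samples too and check controls thinned to a similar depth before using the same numbers.

As for why X reads low, you could suspect holes in the reference, or just as well the MAPQ filter biting harder on a repetitive chromosome. You needn't pick one to proceed. Once the tagged animals are all called correctly, run your binomial test on the assigned carcasses and report the undetermined count beside it.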